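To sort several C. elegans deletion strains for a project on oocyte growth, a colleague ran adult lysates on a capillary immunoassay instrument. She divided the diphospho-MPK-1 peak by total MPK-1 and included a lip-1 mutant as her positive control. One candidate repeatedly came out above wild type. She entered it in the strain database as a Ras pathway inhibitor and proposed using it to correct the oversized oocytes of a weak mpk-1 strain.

The database entry goes beyond the measurement. A lysate merges soma and every germline region, and the source of the signal matters. Precocious activation in early pachytene is associated with Ras-driven small oocytes. Extra activation in the loop can accompany reduced output, as in rskn-1 mutants, which suppress activated let-60 and make weak mpk-1 oocytes larger still. Her intended rescue could therefore worsen the defect.

She should keep the mpk-1 cross as a test and add an activated let-60 cross, scoring oocytes with all parental controls at 20 and 25 °C. The label "inhibitor" requires relief of the mpk-1 defect and aggravation of the let-60 defect.

To locate the signal, she should dissect gonads, prelabel each genotype with its own marker antibody, and stain and mount them together. Using wild-type exposure, she can then compare early pachytene, midpachytene, loop and proximal oocytes. HTP-1 phosphorylation offers a downstream check.

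Her positive control also needs validation in the relevant region and phenotype, because reports conflict over whether lip-1 loss elevates germline signaling or reduces it.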